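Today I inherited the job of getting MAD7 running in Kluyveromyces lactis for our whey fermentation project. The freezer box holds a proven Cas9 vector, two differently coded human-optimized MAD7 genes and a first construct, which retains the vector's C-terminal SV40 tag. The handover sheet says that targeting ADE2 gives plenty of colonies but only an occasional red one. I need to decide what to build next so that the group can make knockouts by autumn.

My first instinct is to recode the gene for this yeast. But the enzyme has to reach the nucleus, and success with Cas9 doesn't tell me that the SV40 localization signal suits MAD7. In Komagataella phaffii, exchanging it for the host's Set7 signal can lift disruption roughly tenfold, whereas host recoding can wipe editing out. So I should vary the signal first.

That ranking has thin support and may not transfer to K. lactis. I will compare SV40, Set7 and a signal from a K. lactis nuclear protein, each as one C-terminal copy. Because the best signal can depend on the coding sequence, I will put all three on both genes, making six constructs with an identical promoter and guide.

For each, I will score 40–70 random transformants for red color and count the total yield. Sparse plates might mean that too much nuclease is toxic. That is unproven, but I won't assume that a stronger promoter or extra signals would help.

Then I will try the best pairing at other loci, with two guides apiece, and sequence the mutants to confirm frameshifts.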